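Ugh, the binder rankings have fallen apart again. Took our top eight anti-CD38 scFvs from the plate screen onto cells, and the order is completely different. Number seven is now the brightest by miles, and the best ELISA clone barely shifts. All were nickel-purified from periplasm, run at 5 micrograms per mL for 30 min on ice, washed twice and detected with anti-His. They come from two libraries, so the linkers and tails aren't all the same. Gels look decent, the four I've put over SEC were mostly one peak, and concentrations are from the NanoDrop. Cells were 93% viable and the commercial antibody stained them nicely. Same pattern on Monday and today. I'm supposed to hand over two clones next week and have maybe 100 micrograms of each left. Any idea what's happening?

My best bet is a real difference in epitopes: coating CD38 on plastic can expose surfaces that cells don't display and hide ones they do. Seven may be your best clone, but three things could distort its lead:

- Different tails can change anti-His detection, and tags can get clipped. Compare equal loads by anti-His blot and Coomassie, and restain through another shared tag if available.
- Short linkers favor diabodies, which survive washing through avidity. Check SEC elution volumes, since a single peak could be all dimer, and prioritize seven and the ELISA winner.
- Monomers with fast off-rates disappear during washing and detection. Precomplexing with anti-His should help rescue them.

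Tomorrow, titrate all eight on cells in threefold steps from 15 micrograms per mL, including CD38-negative cells at the top dose to catch stickiness. At 50 microliters per well, duplicates cost under 5 micrograms per clone. Alongside, preincubate the ELISA winner with excess soluble CD38 and repeat the ELISA. Poor competition suggests it prefers coated antigen.

Hand over the two with specific cell binding at the lowest concentrations, allowing for dimer content, rather than the brightest plateaus. If it's still close, get off-rates on monomer fractions by BLI or SPR.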